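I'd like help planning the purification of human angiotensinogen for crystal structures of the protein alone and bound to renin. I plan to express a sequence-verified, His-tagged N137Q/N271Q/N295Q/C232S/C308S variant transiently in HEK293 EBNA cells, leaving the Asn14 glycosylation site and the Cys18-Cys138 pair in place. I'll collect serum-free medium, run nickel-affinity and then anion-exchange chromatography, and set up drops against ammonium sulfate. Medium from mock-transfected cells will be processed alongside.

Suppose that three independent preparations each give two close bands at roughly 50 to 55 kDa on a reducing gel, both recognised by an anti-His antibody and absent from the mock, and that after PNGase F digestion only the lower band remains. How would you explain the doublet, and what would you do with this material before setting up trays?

N-linked glycans are attached as a protein enters the endoplasmic reticulum, and a site can be skipped on some molecules. Your construct retains only Asn14, so each chain carries either one glycan or none, a difference of roughly 2 to 3 kDa. PNGase F removes that glycan, making the two forms migrate together.

Your doublet is therefore best explained by partial occupancy of Asn14, with glycosylated protein above and unglycosylated protein below. The anti-His signal and clean mock identify both as your product, and their convergence after digestion argues against proteolysis or alternative signal peptide cleavage.

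Since N137Q sits beside Cys138, it is natural to wonder whether the Cys18-Cys138 bond still forms. To prevent it, the substitution would have to disturb the local fold, which is unlikely when one polar amide replaces another at a surface glycosylation site. Both partners remain, and removing Cys232 and Cys308 eliminates opportunities for mispairing. Disulfide status also could not explain a PNGase-sensitive doublet on a reducing gel. I would keep the construct, and the bond will be directly visible in a good electron density map.

Before setting up trays, I would separate the two forms, since a mixture can hinder crystallisation and leave weak glycan density. Run a shallow anion-exchange gradient and pool only fractions containing the upper band. If the forms overlap, use a lectin column, choosing by a small trial between concanavalin A and wheat germ agglutinin, and elute the glycosylated protein with the appropriate sugar. That is the form to prioritise, because Asn14 lies close to the renin cleavage site. The unglycosylated fraction can be screened separately.

Finish with size-exclusion chromatography, confirm a single band and concentrate to roughly 10 mg/ml. For the complex, add a slight excess of catalytically inactive renin so that the angiotensinogen stays intact during crystal growth.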